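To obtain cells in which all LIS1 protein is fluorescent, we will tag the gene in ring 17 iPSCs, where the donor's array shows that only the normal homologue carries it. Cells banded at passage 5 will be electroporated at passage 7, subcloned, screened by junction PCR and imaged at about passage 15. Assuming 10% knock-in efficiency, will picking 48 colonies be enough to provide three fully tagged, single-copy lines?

The arithmetic gives about five positives, but it treats the starting genotype as fixed through cloning and expansion. That is unsafe when the genotype depends on a circular chromosome. Rings can fragment or go missing, probably after their sister chromatids recombine, and subcloning can turn one altered cell into an entire line.

A colony that has replaced the ring with a second normal 17 before editing has two LIS1 alleles. It could pass junction PCR with one untagged, and you would underestimate the protein. Replacement after editing could give two tagged copies. Other colonies might keep a ring but lack much of its content. Your usable yield may thus be lower than calculated, and there is no general failure rate with which to correct it.

Treat 48 as a first round, and budget for measuring copy number in every candidate line. A ring karyotype and the donor's breakpoints cannot certify it, and neither can a sound sibling. Run a copy-number array with SNP probes on the culture to be edited, on each positive subclone, and again at the imaging passage. Look for new losses or gains, including trisomy 12 or 17, and for chromosome-wide homozygosity. Count a line towards your three only when DNA from the imaged passage matches the donor profile.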